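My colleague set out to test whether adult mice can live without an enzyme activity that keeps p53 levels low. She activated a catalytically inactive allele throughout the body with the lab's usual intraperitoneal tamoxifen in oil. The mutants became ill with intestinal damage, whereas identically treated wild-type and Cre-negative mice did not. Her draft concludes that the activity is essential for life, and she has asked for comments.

The draft shows that mutants cannot tolerate this induction procedure. Whether they can live without the activity remains open. An allele that lets p53 accumulate can turn an ordinarily harmless abdominal injection into severe gut injury. Both control groups lack that sensitivity, so they would look healthy under either explanation.

The decisive addition is a subcutaneous arm at the same dose, approved in advance. Inject a few mutants and Cre-positive wild-type littermates over the back, varying the site and watching for leakage. Follow weights every day and take gut sections five and ten days after starting. Compare allele-specific PCR and p53 accumulation with the original tissues, so that survival cannot be blamed on poorer switching.

If well-induced mutants stay healthy, she should withdraw the word "essential" and follow them longer, rechecking recombination at the end. If they sicken by both routes, her claim is stronger. The route effect rests on small numbers with E3-dead MDM2, so her own line needs this direct test.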